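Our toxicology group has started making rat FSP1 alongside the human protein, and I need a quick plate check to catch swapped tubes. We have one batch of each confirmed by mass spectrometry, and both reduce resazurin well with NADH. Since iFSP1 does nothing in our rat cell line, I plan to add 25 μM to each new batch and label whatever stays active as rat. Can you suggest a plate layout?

Make the first plate a dose-response plate, since resistance in rat cells does not establish resistance of purified rat enzyme. Mouse FSP1 shows the risk. It escapes iFSP1 in cells, yet its NADH/resazurin IC50 is roughly 13 μM, only 40-fold above the human 0.33 μM. A dose of 25–30 μM strongly inhibits both. Rat needs its own measurement.

Give each confirmed batch a dilution series spanning 0.01–100 μM, staying within solubility, plus solvent-only and enzyme-free wells. Use your routine substrate concentrations, because changing them can move the IC50. After blank subtraction, fit relative activity to 1/[1 + (dose/IC50)^h], with h as the fitted slope.

Multiply the rat and human IC50 values and take the square root to get your routine dose. If rat resembles mouse, that will be about 2 μM. If rat is barely inhibited, choose a soluble dose that suppresses human and spares rat.

Later plates need that dose, the controls and both reference batches. Derive nonoverlapping acceptance bands over several days, and check anything between them by intact mass.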